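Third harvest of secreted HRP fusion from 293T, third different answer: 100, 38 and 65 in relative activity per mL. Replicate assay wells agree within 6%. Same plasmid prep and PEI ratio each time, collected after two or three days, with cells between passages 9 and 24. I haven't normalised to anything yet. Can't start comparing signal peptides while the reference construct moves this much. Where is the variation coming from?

Most likely it comes from transfection efficiency and cell state, with harvest time adding to it. Your replicate wells show that assay pipetting is fine, and a two- to threefold spread is common between unnormalised transient transfections.

Check your records first. If the 38 was a two-day harvest and the 100 a three-day one, timing could explain much of the gap. If the low run used the oldest or most confluent cells, suspect those. Either way, thaw an early vial, test for mycoplasma and work within about ten passages. Seed counted cells, around 600,000 per six-well well, for 70 to 80% confluence the next day. Use 2 µg DNA, a fresh PEI aliquot at your usual ratio and a timed 15 minute complexation. Collect a fixed volume at exactly 48 hours.

Next, include a secreted luciferase plasmid as about 5% of the DNA and divide HRP activity by its signal, which corrects for delivery and cell number together. Run three independently mixed reference transfections on each of three days. If the ratio holds within about 15 to 20% while raw activity moves, you can start.

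If the ratio still wanders, blot the media for the fusion. Similar protein with different activity points to haem loading or inactivation, so use one serum lot, try 2 to 5 µM hemin during expression with a matching mock blank, and keep azide out of everything. Agreement within a plate also doesn't exclude drift between assay days. If you kept the three harvests, rerun them together now with fresh substrate and a purified HRP curve, reading initial rates at two dilutions. If they converge, the assay was responsible.

You don't need identical absolute yields to compare signal peptides. Put the reference in every transfection and express each candidate relative to it, across three separate days. Check lysates for your finalists to distinguish better secretion from higher expression, and move to single-site stable lines only if the differences remain too small to resolve.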